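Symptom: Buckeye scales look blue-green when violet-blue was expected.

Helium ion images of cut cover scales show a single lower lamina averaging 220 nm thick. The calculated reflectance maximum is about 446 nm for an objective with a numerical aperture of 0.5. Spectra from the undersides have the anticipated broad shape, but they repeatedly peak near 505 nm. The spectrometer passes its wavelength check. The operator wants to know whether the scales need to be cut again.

Keep the sections, and add an empirical 40–80 nm to the calculated peak and trough positions. Your prediction becomes roughly 485–525 nm, which includes the observed maximum. For reasons still unknown, scale laminae commonly behave optically as if they were 20–25 nm thicker than they measure, so recutting will probably reproduce the mismatch.

Use this procedure to establish the correction for your equipment.

1. Confirm how thickness was obtained. The stage should sit where the visible lamina face flips from upper to lower, which holds tilt within about 5°. You need twelve or more measurements across three scales, with no pooling of cover and ground scales.
2. Verify the baseline. Maxima follow λ = 2nd·cosθ/(m + ½), for thickness d, index n = 1.56, internal angle θ and integer m. Average over the thickness spread and illumination cone. Here m = 1 gives 458 nm, which the objective lowers by about 2.5%.
3. Apply the redward allowance and quote the resulting range. In the reverse direction, expect these spectra to fit a thickness of around 240–250 nm.
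4. Gather matched sections and spectra at several thicknesses. Fit an offset in either wavelength or thickness, but do not apply both.
5. Try the correction on specimens reserved from the fit. Results elsewhere are mixed, so this test decides whether it holds for you.

Avoid chasing small errors. Residual tilt accounts for only about 1 nm of thickness, while allowing for metal coating or oblique light enlarges the discrepancy. Raising the index would require an unrealistic value near 1.75.

Troubleshoot further if offsets jump around or the curve has the wrong shape. Index-matched oil removes structural color and uncovers pigment, and steep thickness gradients can erase a peak.

The starting allowance derives chiefly from one setup and covers 90–260 nm laminae between 400 and 700 nm. It does not describe intact wings and is untested on ridge or multilayer reflectors.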